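A microbiologist would naturally assume that rich broth is a fair place to test whether nitric oxide protects E. coli from a β-lactam antibiotic. Yet protection is slight there and strong in minimal medium. Nitric oxide blocks respiration, but well-fed cells probably sustain the membrane energy that killing requires by other routes. Generous conditions can cover for an impairment.

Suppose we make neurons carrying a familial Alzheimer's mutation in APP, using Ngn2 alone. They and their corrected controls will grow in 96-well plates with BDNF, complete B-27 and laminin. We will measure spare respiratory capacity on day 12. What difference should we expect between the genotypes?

This test also uses one well-supplied medium, where a weakness may never become limiting.

| Bacteria | Neurons |
|---|---|
| Inhibited respiration | Possible mitochondrial weakness |
| Plentiful nutrients | Antioxidants in B-27 |
| Protection underestimated | Deficit possibly missed |

The genotypes may look alike even if one is vulnerable. For APP this is only a suspicion, drawn from presenilin-mutant neurons, where antioxidant-rich medium can conceal reduced spare capacity, though labs disagree.

To check, make 2% B-27 minus antioxidants the primary condition for every line from day 5, retaining complete B-27 in parallel wells. Measure on days 12 and 20, because the presenilin deficit can take until day 20 with Ngn2 alone, against day 12 with added miR-9/9* and miR-124.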